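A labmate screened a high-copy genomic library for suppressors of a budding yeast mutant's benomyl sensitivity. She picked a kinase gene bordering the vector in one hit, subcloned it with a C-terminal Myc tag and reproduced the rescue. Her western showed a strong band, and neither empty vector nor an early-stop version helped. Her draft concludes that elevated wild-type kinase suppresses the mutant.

That conclusion is premature, because none of her controls tests the unmodified kinase. The library junction may replace its last residues with a vector-derived tail, and Myc could imitate the effect. She should sequence both junctions and translate across them. Above all, she should clone the entire untagged gene, with native promoter and 3′ UTR, into the same vector and compare all constructs on the same benomyl plates. Similar rescue would justify her sentence. Until then, the draft should say only that Myc-tagged kinase is sufficient.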